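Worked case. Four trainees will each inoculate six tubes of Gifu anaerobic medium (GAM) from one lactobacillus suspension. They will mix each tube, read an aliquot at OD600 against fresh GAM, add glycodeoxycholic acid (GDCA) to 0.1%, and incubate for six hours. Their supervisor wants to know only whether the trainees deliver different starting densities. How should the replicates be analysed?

The broth's own colour is no obstacle, because the blank removes it.

The exercise does involve an additive that can change a medium's consistency over time, making samples drawn afterwards unrepresentative. On limited evidence, GAM with 0.1% GDCA can gradually solidify, which is why six-hour growth curves use 0.05%, although the related taurodeoxycholic acid can stay at 0.1%.

To distort a measurement, however, the change must come before the sample is taken. These tubes may well set, but every value needed here is recorded before GDCA is added.

Analyse the starting readings as usual. Treat each tube as one replicate, giving four groups of six, and plot all 24 values. Compare trainees by one-way analysis of variance, and report the differences between their means with confidence intervals.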